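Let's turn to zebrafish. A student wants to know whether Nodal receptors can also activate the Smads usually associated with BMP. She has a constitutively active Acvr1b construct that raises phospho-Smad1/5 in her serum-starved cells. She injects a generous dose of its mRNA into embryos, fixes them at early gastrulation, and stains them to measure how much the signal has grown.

Notice that the ventral side already has strong BMP signaling, which uses type II receptors that Acvr1b also binds. Her construct could monopolize those partners and push staining below normal. Starved cells have too little baseline to reveal that cost. She should make two predictions, one for BMP signal retained and one for new phosphorylation, then look ventrally for loss and dorsally for gain. Next she should supply extra type II receptor, with and without the construct. Recovery would favor sequestration, though it could also reflect a more active construct.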